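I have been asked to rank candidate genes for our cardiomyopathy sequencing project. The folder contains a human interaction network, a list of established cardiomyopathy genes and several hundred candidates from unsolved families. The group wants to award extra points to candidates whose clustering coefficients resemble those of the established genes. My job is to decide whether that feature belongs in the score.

Disease genes gather in certain biological functions, and those functions occupy distinctive network positions regardless of disease. My clustering bonus might simply reward membership of a muscle protein complex. Controls of equal degree would not expose that.

I first need non-disease sets with the same functional makeup. I will choose several dozen broad Gene Ontology process terms, propagating annotations to ancestors and dropping electronic and physical-interaction evidence. My pool will be annotated network genes outside cardiomyopathy and related disease lists.

Because annotations overlap, I will begin with a random set the size of my annotated disease list and try single-gene swaps. A swap stays only if it reduces Σ(disease count − control count)² across terms. I will stop at zero or 100,000 proposals, check for a plateau, and restart until I have 1,000 sets, confirming good matches and limited overlap.

Then I will compare clustering quartiles against matched and unmatched sets. If the difference disappears with matching, I cannot count clustering as evidence beyond function. If it persists with finer terms too, the bonus deserves testing on held-out genes.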